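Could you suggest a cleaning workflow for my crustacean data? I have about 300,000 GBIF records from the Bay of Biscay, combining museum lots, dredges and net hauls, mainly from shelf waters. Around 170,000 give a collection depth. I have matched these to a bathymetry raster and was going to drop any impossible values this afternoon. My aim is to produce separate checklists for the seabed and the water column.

Hold off on deleting. Rejecting every depth that exceeds its raster cell could take about half your 170,000, predominantly shelf records, and leave a remainder that is only a few percent benthic. Failure does not prove a record wrong.

1. Remove records listed below 500 m that plot inside the shallower zone. Expect under 1%.
2. Mark records exceeding their cell's depth by more than their reported depth accuracy. Keep them, but outside the habitat split.
3. Publish each count separately.

Others' results vary, so pilot this on randomly drawn rows before quoting a loss.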